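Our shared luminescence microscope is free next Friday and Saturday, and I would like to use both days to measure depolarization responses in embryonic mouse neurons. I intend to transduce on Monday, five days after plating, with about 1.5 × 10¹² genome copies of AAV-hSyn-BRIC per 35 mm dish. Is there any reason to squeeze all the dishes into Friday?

No, both days will do. They fall on days 4 and 5 after transduction, which would matter with Orange CaMBI 110. At your dose, that sensor aggregates extensively by day 5, and neurons containing its puncta are dim and unresponsive in bioluminescence.

Your virus carries BRIC, which shows no puncta under this expression protocol, so that reason for hurrying doesn't apply. Add 100 µM diphenylterazine, collect a baseline, and depolarize with about 30 mM final potassium as usual. Transduce on Monday and keep both sessions.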